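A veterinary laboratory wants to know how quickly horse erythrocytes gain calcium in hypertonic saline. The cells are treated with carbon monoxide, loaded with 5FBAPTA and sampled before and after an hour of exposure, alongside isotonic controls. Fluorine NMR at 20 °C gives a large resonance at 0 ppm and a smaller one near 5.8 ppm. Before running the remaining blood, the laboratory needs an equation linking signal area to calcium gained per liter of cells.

The customary calculation takes the free area F and the calcium complex area B and calls B/(F + B) the bound fraction. Its weakness is the assumption that every chelator molecule gives a visible line. In human red cells, some calcium complex appears to associate with protein, and its resonance spreads into the baseline at 20 °C. Horse erythrocytes are also packed with hemoglobin, the likely partner, so the derivation must allow for this pool.

In a fully relaxed spectrum, area is proportional to amount. Call the protein-associated area P and the proportionality constant k. Total chelator is then k(F + B + P). Each complex holds one calcium ion whether or not it touches protein, so chelated calcium is k(B + P). Dividing gives

f = (B + P)/(F + B + P).

Losing P would leave this ratio unchanged only if the hidden chelator were split between free and bound like the rest. Because it carries calcium, the ratio falls. If P is half of B, a third of the chelated calcium goes unseen, and an apparent 20% is really 30/110, or 27%.

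Each term is obtained as follows.

1. Wash the sampled cells in calcium-free saline, since leaked chelator interferes near 5.5 ppm and outside calcium would bind after lysis.
2. Freeze and thaw them, because P is poorly defined in intact cells.
3. Acquire relaxed spectra at 37 °C and fit all three areas, preserving the broad signal near 7.3 ppm.
4. Add a known amount of the chelator's potassium salt to calibrate C, the total chelator per liter of cells.
5. Compute net flux as [(fC)final − (fC)initial]/time, and compare it with the isotonic value. Calcium pumped back out is excluded.

The protein assignment is indirect, and the share in horses may differ. Confirm that the three areas account for the load and that P increases when an ionophore admits calcium.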